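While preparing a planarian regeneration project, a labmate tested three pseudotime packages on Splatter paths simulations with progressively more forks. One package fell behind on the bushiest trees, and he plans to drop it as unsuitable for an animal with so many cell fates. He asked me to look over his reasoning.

Dropping it now could blame the package for faulty test data. As forks multiply, Splatter increasingly places unrelated segments close together, which trips some packages much more than others. He should estimate this from the fraction of nearest-neighbour edges linking branches with no common fork, in both normalized expression and each embedding. That measure is unvalidated, so he should confirm it on plots coloured by true branch. He should then compare packages only at sizes where such links are rare, repeat with another simulator screened likewise, and drop the package only if it still trails.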